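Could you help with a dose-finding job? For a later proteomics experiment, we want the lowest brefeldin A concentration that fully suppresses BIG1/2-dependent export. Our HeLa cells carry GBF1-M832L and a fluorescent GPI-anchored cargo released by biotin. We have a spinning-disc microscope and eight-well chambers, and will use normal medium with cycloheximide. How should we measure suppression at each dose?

Brefeldin A usually collapses the Golgi, but your GBF1 variant prevents that. The harder issue is that you want to know when one route is shut, while the easiest measurement adds together all routes to the same end. Anything that takes over will be counted as activity you failed to block.

Pharmacologists meet this with drugs that destroy a protein through two enzymes. A version that cannot recruit one may remain fully effective, probably because it builds up in cells and uses the other.

In your cells, inhibiting BIG1/2 leaves microtubule-dependent tubules that drain the Golgi, apparently without sorting. Even at 10 µM brefeldin A, exit only slows to about half speed. From fluorescence decay alone, you would conclude that inhibition was incomplete and keep raising the dose.

Titrate with and without 10 µM nocodazole, applied four hours before release and maintained. Add brefeldin A at release, including vehicle and 10 µM as references. Mask all the scattered stacks and image for two hours. In nocodazole, choose the lowest dose that retains cargo throughout while vehicle cells export, and check that washout after 60 minutes restarts exit. Then examine carriers at that dose with microtubules intact, because cargo will still escape in tubules if your proteomics uses that condition.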